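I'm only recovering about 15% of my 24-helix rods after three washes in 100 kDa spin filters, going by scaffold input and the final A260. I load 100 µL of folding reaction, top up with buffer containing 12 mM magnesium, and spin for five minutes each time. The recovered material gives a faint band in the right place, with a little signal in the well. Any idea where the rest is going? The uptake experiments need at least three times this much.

Most of it is probably stuck to the membrane. Magnesium encourages origami to adsorb, and hard spins concentrate the rods until they aggregate, which would also explain the signal in the well. I would make these changes together:

1. Wash with 5 mM MgCl2, which 24-helix bundles generally tolerate, and restore the magnesium afterwards if needed.
2. Rinse the filter with buffer first, then spin at about 2,000 to 4,500 g, stopping while 50 to 100 µL remains.
3. Pool several folding reactions into one filter, so that fixed surface losses take a smaller share.
4. Pipette gently over both membrane faces, invert the filter and spin at 1,000 g for two minutes. Then soak it with 30 µL of buffer for ten minutes and collect that too.

To locate the loss, run equivalent fractions of the crude fold, first flow-through, product and final soak on one gel. Rods in the soak, or missing from every purified fraction, point to adsorption. A weak band and bright well in the crude lane mean the fold itself needs a magnesium screen. Rods in the flow-through are less likely, and call for a fresh filter or a 50 kDa cutoff.

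If recovery stays below about 45%, switch to PEG precipitation, which often returns 70% or more. Mix the fold 1:1 with 15% PEG 8000, 500 mM NaCl, 5 mM Tris and 1 mM EDTA, keeping the final magnesium at 10 mM or above. Spin at 16,000 g for 25 minutes at room temperature, remove all the supernatant, and dissolve the pellet overnight in your buffer with gentle shaking. A second round clears most remaining staples. With a deadline close, I would try this alongside the filters.

Before the uptake experiments, check on a gel that the rods are monomeric and that any dye-labelled staples have been removed, because both aggregates and free label can distort the signal.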